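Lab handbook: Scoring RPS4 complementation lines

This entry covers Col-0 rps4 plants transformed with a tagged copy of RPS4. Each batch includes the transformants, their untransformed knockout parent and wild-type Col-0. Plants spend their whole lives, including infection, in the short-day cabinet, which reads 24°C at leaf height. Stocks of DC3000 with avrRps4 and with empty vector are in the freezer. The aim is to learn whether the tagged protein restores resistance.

Complementation is hard to judge when the knockout itself resists infection. That can happen in Columbia near 22°C, where SNC1 and other backup defenses cover for RPS4. Our plants already live at 24°C, where this cover is expected to be gone and RPS4 still works. Run the standard assay without changing the cabinet or adding a temperature series.

1. **Raise all lines together for four weeks.** Use eight-hour days, 70% humidity and steady light within 90–140 µmol photons/m²/s. Keep the logger running, because comparisons depend on a shared environment.

2. **Infiltrate every line with each strain separately at 5×10⁴ CFU/mL.** The empty vector shows how well bacteria grow in that line without the effector to trigger resistance.

3. **Plate leaf extracts on days 0, 2 and 4.** The first sample verifies equal delivery, and the later ones measure multiplication.

4. **Calculate each line's protection.** Take its mean log10 empty-vector count and subtract its mean log10 avrRps4 count from the same day. This separates the response to the effector from general differences in susceptibility.

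5. **Inspect the controls.** Expect clear protection in Col-0 and little or none in the knockout. Support for the 24°C setting comes from one laboratory and experience elsewhere varies, so verify this separation in your batch. Unprotected Col-0 calls for checking the inoculum and the cabinet log.

6. **Score the transformants.** Protection matching Col-0 indicates full rescue, an intermediate value indicates partial rescue, and a value matching the knockout indicates none. Flag any line that also restricts empty-vector bacteria, since it has elevated basal defense.

7. **Repeat with a fresh sowing.** Independent agreement guards against a batch effect. Record the result as applying to Col-0 at 24°C so that others can reproduce it.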